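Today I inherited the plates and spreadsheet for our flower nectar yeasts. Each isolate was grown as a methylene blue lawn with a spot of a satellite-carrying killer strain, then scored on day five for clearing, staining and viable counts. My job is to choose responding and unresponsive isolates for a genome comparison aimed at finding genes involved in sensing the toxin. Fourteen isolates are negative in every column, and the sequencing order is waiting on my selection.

The comparison depends on those fourteen really being unresponsive, but every column measures only inhibition or death. Isolates that survive and elongate would land in my negative group and obscure the genes we want.

I will hold the order and respot them with the killer and its cured derivative. I will watch for late, white, raised halos every two days for two weeks, although that schedule is untested. Then I will count elongated versus normal cells beside both spots and in distant lawn. Any isolate that elongates only beside the killer moves to the responders.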